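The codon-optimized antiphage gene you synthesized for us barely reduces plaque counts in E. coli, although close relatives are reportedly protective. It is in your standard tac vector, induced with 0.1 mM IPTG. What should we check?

Check first that you're getting soluble protein at a level the cells tolerate. Expression is the likeliest fixable problem, and a codon-optimized gene under tac can produce enough at 0.1 mM IPTG to aggregate or become toxic.

Spot tenfold phage dilutions on fresh transformants and empty vector with 0, 10, 30, 100 and 500 µM IPTG in the agar, at both 25°C and 37°C. Run soluble and pellet fractions from matching cultures on a gel or western. Protein in the pellet calls for less inducer and a lower temperature. Thin lawns suggest toxicity, so keep starter cultures in 0.2% glucose and resequence the plasmid from the culture you assayed, since inactive mutants take over quickly. If there is no protein, check the reading frame and ribosome binding site, because recoding can create RNA structure that blocks initiation.

If the protein is soluble and the cells are healthy, suspect the phage. Close homologs often differ in specificity, so use the exact phage, host and assay from the published work, then widen to ten or more diverse phages. The most informative control is a published protective relative in the same vector. If that works, your gene or its specificity is the issue, whereas if it fails too, the setup is.

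Before calling it weak or inactive, measure multiplication of each phage in liquid. Some systems cut phage yield while barely changing counts. Smaller plaques are a hint, but test even if they look normal. Infect induced, equally growing cultures of your strain and empty vector at an MOI of 0.01, in triplicate. Sample once the control titer has risen at least a hundredfold but before it plateaus, remove the cells and titer on the empty vector strain. A reproducibly lower yield supports defense under those conditions.

Next, compare the construct with the native locus. Look for a misannotated start codon, a small partner gene or a noncoding RNA. Codon optimization preserves the protein but can erase overlapping genes and RNA elements, and ordering only the coding sequence leaves out flanking ones. Remove any tag or move it to the other end, too. The best fallback for all of these is the untagged native sequence, with its neighbors and about 300 bp upstream, on a low-copy plasmid.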